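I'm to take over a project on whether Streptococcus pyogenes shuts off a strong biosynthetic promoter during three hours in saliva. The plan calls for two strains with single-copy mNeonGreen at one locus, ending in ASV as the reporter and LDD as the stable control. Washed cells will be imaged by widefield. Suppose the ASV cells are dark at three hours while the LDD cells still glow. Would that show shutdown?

The argument depends on two variants keeping the roles they were given in another species. But the host does the degrading, so a "fast" marker may never build up, and a "permanent" one may drain away. A final snapshot can't tell a signal that vanished from one that was never there.

Dark ASV beside glowing LDD is what I should expect from this organism with the promoter fully on. I could announce a response to saliva when nothing had changed.

In S. pyogenes, ASV leaves single-copy mNeonGreen hardly visible by widefield even during growth, for no established reason. LDD stays visible but loses about half its signal within three hours once translation is blocked. My intended control is really the better reporter.

I'll follow LDD from before transfer and then hourly, with untagged mNeonGreen as the stable comparison and a promoterless strain for background, all at that locus. If the strain is susceptible, a parallel saliva sample will get 100 µg/mL spectinomycin. I'll infer that synthesis has stopped only if the untreated LDD cells start clearly visible and dim along with the blocked ones.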